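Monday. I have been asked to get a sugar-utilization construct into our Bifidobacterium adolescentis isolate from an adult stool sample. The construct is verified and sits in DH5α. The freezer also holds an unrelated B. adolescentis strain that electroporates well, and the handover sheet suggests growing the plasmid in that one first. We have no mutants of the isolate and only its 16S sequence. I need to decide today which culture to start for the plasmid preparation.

I will move the construct into dam⁻ dcm⁻ E. coli and purify it from there. DH5α adds its own methylation, so the existing stock will not do.

The freezer strain is tempting because I would expect a relative to protect at least some sites. But a shared species name does not mean shared restriction–modification systems. Its marks could miss the sites my isolate cuts and might create targets for methylation-dependent nucleases. That second mechanism is an inference, but the plasmid really can do worse than unmethylated DNA. How often is unsettled.

To check, I can give one batch of the isolate 1 µg from each source, in triplicate, with a no-DNA control. I will divide colonies by the product of micrograms and fraction plated, and switch only if the relative wins.

If yields stay inadequate, I will confirm that the replicon is compatible, then consider removing recognition sites or disabling the isolate's own restriction endonucleases while preserving its methyltransferase and specificity genes. Such a matched donor might improve yields a hundredfold or more.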